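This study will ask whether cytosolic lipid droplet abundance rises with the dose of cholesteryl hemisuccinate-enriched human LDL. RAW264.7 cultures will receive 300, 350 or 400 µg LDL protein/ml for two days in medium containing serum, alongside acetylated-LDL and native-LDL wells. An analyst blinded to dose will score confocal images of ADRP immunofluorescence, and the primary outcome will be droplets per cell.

We will not equate rings with droplets. Under this loading, ADRP encircles lipid although most storage is likely endolysosomal, which may inflate the outcome. Because laboratories report differing results, we will check for shared ADRP and LAMP-2 rings in our cultures, staining both proteins together with Bodipy under a single permeabilization verified to retain each signal. Our initial scoring approach will set the LAMP-2 cutoff so that acetylated-LDL droplets are negative. Double-positive and unresolved objects will be tabulated separately, and only ADRP-positive objects lacking LAMP-2 will enter the dose analysis.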